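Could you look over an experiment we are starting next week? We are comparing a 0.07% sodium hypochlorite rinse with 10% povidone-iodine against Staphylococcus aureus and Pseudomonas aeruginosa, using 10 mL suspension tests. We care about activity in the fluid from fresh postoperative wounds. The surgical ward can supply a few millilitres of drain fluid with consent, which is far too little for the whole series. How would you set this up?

Suspend your bacteria in peptone broth instead of standard diluent, because that medium supplies the peptides your load needs. Use 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, sterile and at pH 7.2. Pipette 1 mL of suspension into 1 mL of 3 g/L bovine serum albumin, and follow two minutes later with 8 mL of antiseptic. You now have 2 g/L peptone and 0.3 g/L albumin. Transfer samples into neutralizer at 1, 5 and 15 minutes.

Run both standard loads too. Your iodine will probably be indifferent to them. For hypochlorite, expect the clean load to promise several logs too much, while albumin with erythrocytes can show too little even at a realistic protein level. The likely reason is that intact albumin, protein fragments and red cells consume chlorine very differently.

Spend the drain fluid on checking the hypochlorite at times when killing is partial, since this recipe has had little validation. Pool, centrifuge and sterile-filter it, then use it in place of albumin with bacteria in standard diluent. Any agreement applies only to exudate at that dilution.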